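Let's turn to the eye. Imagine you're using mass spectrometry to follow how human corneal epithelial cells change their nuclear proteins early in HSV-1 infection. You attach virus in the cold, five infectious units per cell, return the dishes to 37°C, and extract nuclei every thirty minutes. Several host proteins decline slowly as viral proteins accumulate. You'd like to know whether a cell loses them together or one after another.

Notice that the only thing you've lined up is entry. One cell may be making viral proteins hours before its neighbor, and you're grinding them up together. Sharp, successive losses can then look slow and overlapping.

Could you make entry tighter still? You could deliver every genome to the nucleus within minutes, and most of the spread would survive. Much of it seems to arise in there.

So change what happens next. Give the virus its hour at four degrees, wash cold, then jump straight to thirty-nine and stay there. Those two extra degrees are your strongest tool for bunching the starts together. And use about twenty infectious units per cell. Yes, five already reaches over ninety-nine percent, but that tells you nothing about when they begin. With twenty, the median cell trails the leaders by less.

Heat affects the host, so every time point needs an uninfected partner at thirty-nine. And what we know comes mostly from Vero cells with a heat-responsive reporter. Before booking the spectrometer, film a tagged native viral protein in your corneal cells at both temperatures, and see whether the middle half of onset times really narrows.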